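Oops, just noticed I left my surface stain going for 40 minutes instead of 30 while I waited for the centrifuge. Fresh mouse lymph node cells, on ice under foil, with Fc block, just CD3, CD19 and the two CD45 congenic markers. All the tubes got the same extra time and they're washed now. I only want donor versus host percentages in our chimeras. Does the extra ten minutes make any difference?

No, the extra ten minutes makes no meaningful difference, so go ahead and run them. Forty minutes on ice in the dark is well within the normal range for a surface stain. Binding is already near its plateau by 30 minutes, the cold limits internalisation, and these markers separate so clearly that a slight change in brightness won't alter your donor and host percentages.

Keep the tubes cold and covered until you acquire, then gate as usual. As with any chimera, exclude doublets, since a donor cell stuck to a host cell can look CD45.1/CD45.2 double positive. It's also worth reporting T and B cells separately, because host T cells often survive conditioning better than B cells do.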